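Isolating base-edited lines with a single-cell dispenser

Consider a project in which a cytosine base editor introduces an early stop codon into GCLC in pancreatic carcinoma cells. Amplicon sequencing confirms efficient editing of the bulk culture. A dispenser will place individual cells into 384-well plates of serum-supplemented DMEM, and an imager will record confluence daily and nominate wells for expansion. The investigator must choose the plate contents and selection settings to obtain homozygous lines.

Outgrowth records of this kind arise from cells that have abruptly lost their neighbours. In bulk culture, unedited cells partly sustain those unable to make glutathione (GSH). After dispensing, each null cell depends on the medium, however its gene was disabled. The fastest wells therefore tend to contain cells that retain GCLC.

The decisive choice is to fill the wells with **3 mM reduced GSH and 100 µM β-mercaptoethanol**. Weigh 0.92 mg of GSH per mL of medium, dissolve it in water just before use, and add 55 mM β-mercaptoethanol at 1:550. Retain both through expansion and routine culture. Adding them at transfection and renewing them every two to three days is reasonable, though untested.

The intuitive alternatives are unreliable. Although GPX4 consumes GSH, these cells undergo mainly apoptosis, so ferroptosis inhibitors target the wrong process. GSH ethyl ester does not necessarily restore the intracellular pool. GSH by itself is particularly deceptive on an imager, because four days of good growth can be followed by almost no colonies.

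Next, set the software to retain small, late wells, and confirm candidates by sequencing and immunoblotting. Persistently low intracellular GSH is expected. Assess any other formulation against the combination by seeding 1,000–3,000 null cells per 60 mm dish and counting colonies on days 10 and 17.

Finally, verify the mode of death, since the evidence covers few lines and laboratories disagree. Transfer washed cells into unsupplemented medium, the combination, 10 µM vitamin E or 20 µM Q-VD-OPh, and include a ferroptosis-positive control. Track viability and BODIPY C11 oxidation for 96 hours. The combination should protect fully, the caspase inhibitor partly, and vitamin E not at all. Rising lipid peroxides with rescue by vitamin E call for added ferroptosis protection.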